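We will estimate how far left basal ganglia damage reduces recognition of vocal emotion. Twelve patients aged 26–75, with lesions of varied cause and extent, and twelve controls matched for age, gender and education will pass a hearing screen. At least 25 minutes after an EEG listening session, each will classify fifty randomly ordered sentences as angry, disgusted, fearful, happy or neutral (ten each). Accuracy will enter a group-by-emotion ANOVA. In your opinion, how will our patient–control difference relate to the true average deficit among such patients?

Let's imagine we got the wrong answer even though hearing and matching looked fine, and trace it backwards. Those checks say nothing about how the deficit is spread across patients, so our first suspect is one person with a large lesion and a very low score.

We can put rough numbers on that. If one patient scores 40 percentage points below the other eleven, our patient mean drops by about 3 points. To manufacture a 15-point deficit alone, that patient would have to fall 180 points, which is impossible. With chance at 20%, even pure guessing would realistically move the mean by only about 5. That patient also inflates the variance, making a significant group effect harder to produce single-handedly. And if severe cases belong to our population, they belong in its average. We'll sometimes sample too many and sometimes too few, which adds scatter without a consistent direction.

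Stepping further back, we reach the EEG session. Could it tire patients more, or give controls more practice? Both groups get the same exposure, followed by a break and only fifty judgements. We'd need an extra half an error per ten sentences in patients to shift the gap by 5 points. Some differential effect is possible, but nothing here suggests one that large.

So we should expect our difference to be a reasonable estimate of the true average deficit among patients like those recruited, with no strong reason for it to run high or low. Assuming between-person standard deviations of roughly 10 to 15 points, our standard error is about 5 and our 95% interval about 10 points either way. We can go ahead, showing individual scores beside the mean and treating the ten-item emotion scores as coarser estimates.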